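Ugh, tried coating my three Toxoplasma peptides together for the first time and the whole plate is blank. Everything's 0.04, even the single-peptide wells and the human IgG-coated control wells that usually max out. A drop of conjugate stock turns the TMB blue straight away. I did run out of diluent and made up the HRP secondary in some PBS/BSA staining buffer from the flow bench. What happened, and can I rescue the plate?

It was most likely sodium azide in the flow buffer. Staining buffers commonly contain about 0.1%, which inhibits HRP, and your stock still works because it never met that buffer. The blank IgG wells point to failed detection, so this run says nothing against coating the peptides together.

Check the label, then add 10 µL of leftover diluted secondary to 100 µL of TMB, alongside a fresh dilution in azide-free buffer. That separates the possibilities, likeliest first:

1. If only the fresh dilution turns strongly blue, it's azide, or the conjugate never went into the tube. Remaking it in azide-free buffer fixes either.
2. If both turn blue, check that you used anti-human IgG, since the wrong secondary would still react with TMB. If it's the right one, azide remains the suspect, as this test dilutes it.
3. If neither does, check your dilution arithmetic and try another vial, because even badly weakened stock can turn TMB blue when neat.

The plate is worth rescuing if you haven't added stop solution or let it dry. Wash five times with PBS-Tween, add fresh secondary at the usual dilution in azide-free PBS with 1% BSA and 0.05% Tween 20, incubate for an hour, then wash and develop. Plain PBS-Tween will do if you have no clean BSA. The signal may be lower because the first conjugate still occupies some sites, so treat the result as qualitative and repeat anything you need to report.

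If you've already added acid, it will have stripped or damaged the bound antibodies, so coat a fresh plate tonight with the same layout. Keep the single-peptide wells, since they'll show whether any peptide loses out in the mixture.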